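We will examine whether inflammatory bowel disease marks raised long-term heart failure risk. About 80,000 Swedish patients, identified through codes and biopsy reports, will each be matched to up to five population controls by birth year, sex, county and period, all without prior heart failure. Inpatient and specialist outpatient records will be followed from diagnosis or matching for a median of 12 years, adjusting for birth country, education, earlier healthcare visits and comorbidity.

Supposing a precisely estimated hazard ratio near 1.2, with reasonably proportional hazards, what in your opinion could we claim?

Patients enter this cohort during a period of intense medical attention, when blood tests, imaging and preoperative assessments could uncover heart failure that remains unrecorded in controls. Adjusting for earlier healthcare visits would not fully account for that new contact.

However, a diagnostic work-up mainly brings forward the recognition of existing disease. If it explained the result, the excess would cluster in the first year or so and then fade, or even reverse as controls received their diagnoses. Reasonably proportional hazards over a median of 12 years do not fit that pattern. Later check-ups would have to keep finding cases that never otherwise reached hospital or specialist care. They may find a few, but bowel disease follow-up does not routinely include cardiac imaging, and heart failure usually progresses to symptoms that bring people in regardless. Extra detection is therefore unlikely to account for a sustained 20% excess.

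You could claim that inflammatory bowel disease marks a modestly raised long-term risk of heart failure, with a rate of new diagnoses about 20% higher than in matched population controls after adjustment for the listed factors. This is an association, which is what your question about a risk marker requires, and it does not establish that bowel inflammation causes the excess. Present the hazard ratio and its confidence interval alongside cumulative incidence at 10 and 20 years, so that readers can see the absolute difference.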